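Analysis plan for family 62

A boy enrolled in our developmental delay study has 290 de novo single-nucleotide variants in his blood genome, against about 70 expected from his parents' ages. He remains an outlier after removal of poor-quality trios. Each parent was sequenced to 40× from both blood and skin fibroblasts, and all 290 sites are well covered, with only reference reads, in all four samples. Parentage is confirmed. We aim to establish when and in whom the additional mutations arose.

Inflated counts can arise when parents are represented only by blood, because a dominant blood clone with a deletion can hide alleles that a parent transmitted. Such alleles would be heterozygous in that parent's other tissues. Here they are also absent from both parents' fibroblasts, so that explanation does not apply. We will analyse all 290 as new mutations, without regional masking or further parental sampling.

We will phase the variants using nearby informative inherited sites and compare the paternal fraction with the usual value of about 77%, using a two-sided binomial test. We will also examine the boy's allele fractions.

A significant excess from either parent, with fractions centred on 0.5, will be read as support for germline origin. In that event we will analyse mutational signatures, review that parent's records for chemotherapy before conception, and search their genome for biallelic DNA repair defects.

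Roughly equal parental contributions, with a surplus of fractions below 0.4, will instead suggest postzygotic mutation. We will then test a second tissue from the boy to assess whether the variants belong to a clone in his blood.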